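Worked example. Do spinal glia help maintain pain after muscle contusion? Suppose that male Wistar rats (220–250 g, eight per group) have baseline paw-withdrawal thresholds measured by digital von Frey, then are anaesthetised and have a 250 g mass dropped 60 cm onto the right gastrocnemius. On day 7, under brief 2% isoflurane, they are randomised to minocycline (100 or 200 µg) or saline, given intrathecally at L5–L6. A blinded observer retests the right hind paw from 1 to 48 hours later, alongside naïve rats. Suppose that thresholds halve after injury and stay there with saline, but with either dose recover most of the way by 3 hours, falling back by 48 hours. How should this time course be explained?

Let's draw the curves first. Saline stays at half of baseline, so neither healing, the puncture nor brief isoflurane explains the recovery. We need something that minocycline does within hours and then stops doing.

Could it simply make the rats worse at withdrawing? Numbness or weakness would raise thresholds too, and untreated naïve rats cannot exclude that. But we would need enough impairment to nearly double the threshold for hours. Minocycline is not a conventional local anaesthetic, and these intrathecal doses generally leave normal sensation and movement intact. We would also expect a nonspecific block to deepen with dose, perhaps overshooting baseline, whereas both doses level off just short of it. That makes impairment unlikely, and a gait check with thresholds in dosed, uninjured rats would confirm this.

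Next we ask whether the target must be glia. Minocycline dampens microglial p38 signalling and inflammatory mediator release, but it also affects metalloproteinases and neurons. Those actions could contribute, so behaviour alone cannot prove which cell is responsible. Still, day 7 is a plausible time for microglial involvement, and suppressing ongoing mediator release fits an effect that develops over hours.

So we read this as temporary suppression of a spinal process, most likely microglial, that maintains the hypersensitivity. Input from the bruised muscle keeps glia releasing mediators such as IL-1β, TNF and BDNF, which sensitise dorsal horn neurons that also serve the paw. Minocycline turns that amplification down by 3 hours, with 100 µg apparently already near the maximal effect. As the drug clears, the underlying drive is still present, and sensitivity returns by 48 hours. The result supports a role for spinal glia in maintaining the pain, with a single dose giving reversible relief.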